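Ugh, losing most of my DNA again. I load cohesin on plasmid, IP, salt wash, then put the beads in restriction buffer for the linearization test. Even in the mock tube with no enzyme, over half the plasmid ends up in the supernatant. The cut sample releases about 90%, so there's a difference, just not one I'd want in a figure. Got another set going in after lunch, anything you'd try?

Most likely cohesin is opening or leaving the beads during the warm incubation, so make the digest colder and shorter.

1. Try 20 units of a fast single cutter for 15 to 20 minutes at about 20°C. Check over lunch that this fully cuts naked plasmid.
2. Keep about 100 mM NaCl in the digest if the enzyme allows, and mix gently.
3. Add an extra 750 mM salt wash and a restriction buffer rinse beforehand to remove ATP and loosely held DNA.
4. Finish both tubes with 500 mM NaCl to free the linear DNA.

Save the mock supernatant. Cohesin on a blot suggests failing capture, linear plasmid means nuclease (replace the buffer), and circles without cohesin suggest ring opening. If it still leaks, try two hours at 4°C with more enzyme.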